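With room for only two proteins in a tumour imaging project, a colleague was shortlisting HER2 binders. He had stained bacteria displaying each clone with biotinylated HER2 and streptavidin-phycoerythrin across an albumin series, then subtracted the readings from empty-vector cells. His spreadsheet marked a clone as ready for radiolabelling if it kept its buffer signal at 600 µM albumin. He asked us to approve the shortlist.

The pass mark could admit clones that albumin partly blocks. At plasma concentrations, albumin may inflate signals from HER2-binding cells while leaving empty-vector cells untouched, so fully tolerant clones might exceed their buffer readings.

Before choosing, rerun the whole series with a HER2 binder from another scaffold that does not bind albumin. For each protein, divide the background-subtracted, display-normalized signal in albumin by that in buffer. Favour clones whose ratios keep pace with this reference. The comparison is approximate and unvalidated, so confirm the shortlist against a second reference before radiolabelling.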